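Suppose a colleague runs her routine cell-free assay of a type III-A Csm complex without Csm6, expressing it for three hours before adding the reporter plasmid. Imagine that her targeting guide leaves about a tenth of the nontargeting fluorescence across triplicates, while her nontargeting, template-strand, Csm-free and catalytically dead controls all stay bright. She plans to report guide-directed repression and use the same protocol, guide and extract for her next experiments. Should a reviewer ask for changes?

Keep the protocol and calculate repression in the usual way. She should subtract the mix-only blank from each endpoint, divide by the corrected nontargeting value, and show the raw fluorescence and replicate spread beside the ratios.

Timing becomes a concern when a Csm complex is expressed ahead of its reporter, without Csm6, and then represses weakly or not at all. That schedule can hide the activity of Ligilactobacillus salivarius complexes, so a negative from a similar system calls for a repeat with all plasmids added together. Her assay, however, would already show roughly tenfold repression after the wait. There is no apparent inactivity to explain, and changing schedules is unnecessary for her claim.

The controls support her reading. Bright nontargeting wells show that the mix still expresses the reporter after incubation. The template-strand guide supports RNA specificity, while the Csm-free and dead-complex reactions tie the loss of signal to catalytically active Csm. The reviewer should accept the conclusion and let her continue with the three-hour pre-expression.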